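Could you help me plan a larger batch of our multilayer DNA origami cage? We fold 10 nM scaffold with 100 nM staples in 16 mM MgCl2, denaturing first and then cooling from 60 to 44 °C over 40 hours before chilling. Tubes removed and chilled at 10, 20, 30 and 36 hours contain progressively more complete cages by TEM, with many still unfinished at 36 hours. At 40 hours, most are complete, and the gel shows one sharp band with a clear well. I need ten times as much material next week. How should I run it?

Keep your 40-hour program and make more tubes.

A long ramp deserves suspicion when an origami finishes folding in the first few hours and then sits warm, where completed particles can stick together and turn up as slow bands or material in the well. In that case, you would locate the folding temperatures by light scattering and drop the rest. Your cages, however, are still being completed between 36 and 40 hours, and you chill them straight afterwards. There is no long idle stretch after folding, and the gel gives no sign of aggregation.

1. Prepare a tenfold master mix from the same stocks, keeping scaffold, staples and magnesium at their present concentrations.
2. Divide it into tubes at your usual volume, so that each follows the same temperature history.
3. Run the existing program with the heated lid on, and chill at the end.
4. Compare a sample with your previous batch on a gel, then pool the tubes and purify as usual.
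5. Confirm by TEM that the purified cages are complete.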